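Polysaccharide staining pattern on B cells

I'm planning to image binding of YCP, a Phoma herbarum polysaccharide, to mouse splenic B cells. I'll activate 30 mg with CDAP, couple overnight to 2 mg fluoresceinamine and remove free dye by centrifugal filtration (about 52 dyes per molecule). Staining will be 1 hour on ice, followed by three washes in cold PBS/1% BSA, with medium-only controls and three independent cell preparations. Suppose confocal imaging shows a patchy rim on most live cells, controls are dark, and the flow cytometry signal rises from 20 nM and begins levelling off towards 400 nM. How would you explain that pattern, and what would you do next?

Let's follow a B cell through staining. It spends an hour on ice, where endocytosis and active capping largely stop, so bound YCP stays outside. A multivalent polymer can still bridge neighbouring receptors and hold on through three cold washes. Provided we image promptly and keep the cell cold, we see essentially that surface state.

Could the cell be holding the dye instead? Medium-only controls cannot tell us, and 52 dyes per molecule sounds substantial. However, even complete coupling of 2 mg to 30 mg gives only roughly one dye per 30 sugars. Fluorescein is also anionic and poorly membrane-binding at this pH, free dye has been filtered out, and BSA washes remove weakly stuck material. To explain our result, these sparse labels would need to provide wash-resistant, saturating attachment on most cells, which is unlikely.

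We would read the pattern as YCP binding a limited number of surface sites, either already clustered or gathered by the polymer. Staining of most cells favours a widely expressed receptor over clonal antigen receptors, and the curve reflects avidity. Next, we would compete a subsaturating dose with 20- to 50-fold unlabelled YCP, alongside similarly labelled dextran, then test candidates such as TLR2 and TLR4 using blocking antibodies or knockout cells.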